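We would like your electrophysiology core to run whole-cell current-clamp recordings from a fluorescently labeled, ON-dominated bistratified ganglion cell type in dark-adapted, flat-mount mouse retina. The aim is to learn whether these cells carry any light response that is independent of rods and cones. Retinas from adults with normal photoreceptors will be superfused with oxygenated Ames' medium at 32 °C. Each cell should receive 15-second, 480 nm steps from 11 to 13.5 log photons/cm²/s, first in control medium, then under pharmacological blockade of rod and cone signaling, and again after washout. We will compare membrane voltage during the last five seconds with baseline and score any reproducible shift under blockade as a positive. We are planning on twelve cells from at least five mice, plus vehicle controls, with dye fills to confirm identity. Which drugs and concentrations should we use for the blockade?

Because any reproducible shift counts as a positive, I need a blockade that leaves not even a millivolt or two of rod or cone signal. The familiar mixture of L-AP4, DNQX and D-AP5 is convincing for a large, slow melanopsin depolarization, where a small leak hardly matters. Your cells sound more like M6 cells, whose intrinsic response I would expect to be small, and their photoreceptors will be healthy and strongly driven.

L-AP4 should hold the mGluR6 pathway in its dark state, so I am less worried about ON input. OFF bipolar cells rely heavily on kainate receptors, however, and a modest dose of DNQX or NBQX has to compete there with continuous glutamate release in darkness. Some modulation could survive, though results on this differ between labs. Your cells have a second arbor, presumably in the OFF layer, and ON dominance in control medium could conceal a weak input that emerges under blockade. That makes me want a dedicated kainate antagonist.

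Scoring the last five seconds excludes onset transients, but cones can signal throughout a 15-second step. Vehicle controls and washout address drift and cell health, yet a leak would pass both, and it would repeat across mice. I see no reason for gap junction blockers, since a signal from a coupled melanopsin cell still meets your definition, and those drugs can disturb the membrane properties we are measuring.

I would use 100 µM L-AP4, 50 µM NBQX, 50 µM D-AP5 and 2 µM ACET, washed in for at least ten minutes. I am fairly confident this will suppress conventional transmission, though drugs alone cannot prove independence from rods and cones.

For that reason, I would test each positive cell under blockade with a step near 580 nm, matched to an effective 480 nm step for M-opsin excitation. It should still drive rods strongly while exciting melanopsin roughly ten times less, so a response that persists at similar size points to a leak. I would also locate the cells with brief two-photon imaging, because epifluorescence could adapt both the rods and a weak melanopsin response before recording begins.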